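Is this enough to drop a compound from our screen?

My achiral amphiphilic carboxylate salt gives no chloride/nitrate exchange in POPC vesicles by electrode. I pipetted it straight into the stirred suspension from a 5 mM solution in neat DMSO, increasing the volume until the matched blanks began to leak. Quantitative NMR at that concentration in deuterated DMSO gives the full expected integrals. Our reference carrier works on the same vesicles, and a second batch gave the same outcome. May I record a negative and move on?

Best answer: Yes. The negatives to distrust with self-associating salts are those obtained from aqueous stocks, which sometimes miss activity that DMSO delivery reveals. That pattern isn't universal, so anyone dosing from water should check it in their own system. You already added yours directly from DMSO, and the NMR gives no sign of large aggregates in the stock. You have also covered the usable dose range with a working positive control. Write "no detectable chloride/nitrate exchange" with your highest dose, note the 5 mM DMSO stock, and go on to the next compound.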